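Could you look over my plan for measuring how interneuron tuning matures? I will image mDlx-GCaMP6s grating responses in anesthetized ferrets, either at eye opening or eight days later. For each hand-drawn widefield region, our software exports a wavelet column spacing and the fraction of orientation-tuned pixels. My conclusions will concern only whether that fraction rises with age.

Your standard analysis is suitable. Trouble arises in these young animals when the wavelet output is read as column spacing, since even a patternless region yields about 0.9 mm. The tuned fraction never uses that wavelength, so your conclusion needs no uniform-map control.

Compute each pixel's orientation selectivity from the grating responses and apply the same tuning criterion at both ages. Divide tuned pixels by all analyzed pixels to obtain one fraction per ferret, then compare the two ages as you intended.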